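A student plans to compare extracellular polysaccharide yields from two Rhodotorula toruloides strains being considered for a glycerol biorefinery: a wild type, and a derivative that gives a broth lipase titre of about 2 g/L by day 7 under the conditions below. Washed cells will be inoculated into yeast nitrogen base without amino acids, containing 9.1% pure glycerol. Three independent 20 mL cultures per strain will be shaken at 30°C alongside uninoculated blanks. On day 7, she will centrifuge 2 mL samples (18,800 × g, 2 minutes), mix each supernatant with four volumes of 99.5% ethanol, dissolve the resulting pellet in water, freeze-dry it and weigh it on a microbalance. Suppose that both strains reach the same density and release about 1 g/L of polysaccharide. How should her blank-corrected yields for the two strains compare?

This method weighs everything in the supernatant that precipitates in about 80% ethanol and remains after freeze-drying. Equal polysaccharide release will give equal yields only if other precipitated material is minor or similar between strains.

Ethanol at that concentration also precipitates most proteins. A little background protein shared by both strains would hardly affect the comparison, but the derivative's broth contains about 2 g/L of lipase, twice the mass of its polysaccharide. Soluble lipase will stay in the supernatant when the cells are spun out, and much of it should then come down with the ethanol. Dissolving the pellet in water and freeze-drying it does not remove protein. Even lipase that fails to redissolve will be weighed unless she separates it out. The uninoculated blanks correct for medium components such as precipitated salts, but contain no lipase.

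Each 2 mL sample holds about 2 mg of polysaccharide, and the derivative's also holds about 4 mg of lipase. With good recovery, she would weigh roughly 2 mg for the wild type and up to 6 mg for the derivative. Even if only half the lipase were recovered, the derivative's apparent yield would double, a difference easily seen on a microbalance. Replication would reproduce this bias, and normalizing to the equal cell densities would leave it intact.

To compare polysaccharide itself, she should measure protein in the dried material and subtract it, or digest with protease and dialyse before weighing. A phenol–sulfuric acid assay on the washed precipitate would be a useful cross-check, although any sugars attached to the lipase would contribute.

As planned, her blank-corrected yields will be about 1 g/L for the wild type and roughly 2 to 3 g/L for the derivative, even though both release the same amount of polysaccharide.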